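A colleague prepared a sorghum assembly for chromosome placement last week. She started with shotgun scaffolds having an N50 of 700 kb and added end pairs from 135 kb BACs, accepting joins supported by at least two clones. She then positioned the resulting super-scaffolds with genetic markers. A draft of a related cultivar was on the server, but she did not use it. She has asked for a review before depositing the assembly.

Her procedure is appropriate. Direct BAC linking becomes unreliable when inserts are several times longer than scaffolds, because pairs skip neighbors and build interleaved chains with inflated gaps. Such assemblies need intermediate links first, for example from a relative's draft. Here the 700 kb scaffolds are about five times longer than the inserts, so a pair connecting two of them will normally connect true neighbors. The other cultivar is not needed. She should finish the usual checks of total span and marker order, then deposit the assembly.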